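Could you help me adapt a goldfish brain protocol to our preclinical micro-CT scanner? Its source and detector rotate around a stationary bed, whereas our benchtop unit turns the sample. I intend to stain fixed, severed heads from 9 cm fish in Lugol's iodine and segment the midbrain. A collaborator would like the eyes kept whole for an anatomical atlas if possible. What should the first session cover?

Use it to find out whether you can keep those eyes whole. Lenses take up iodine heavily and can create artefacts, although that knowledge rests on informal experience with goldfish and bamboo sharks. X-rays cross the lenses whether the gantry or the head rotates, and checking only around bone could miss the problem.

1. Stir a spare head at room temperature in 50 mL of aqueous 1% iodine and 2% potassium iodide (both w/v). Stain for 4 days, renewing the solution daily.
2. Scan it intact on the gantry scanner at your intended settings, since the effect may depend on voltage.
3. Nick each corneal margin, cut the suspensory ligament and lens muscle, and extract the lens, keeping the eye cup in position.
4. Rescan immediately without altering any setting.
5. Compare matching midbrain slices for streaks and shifted grey values.

If the midbrain looks the same, keep the eyes whole for the atlas. If artefacts there disappear, remove the lenses before staining your measurement heads and give your collaborator separate specimens.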